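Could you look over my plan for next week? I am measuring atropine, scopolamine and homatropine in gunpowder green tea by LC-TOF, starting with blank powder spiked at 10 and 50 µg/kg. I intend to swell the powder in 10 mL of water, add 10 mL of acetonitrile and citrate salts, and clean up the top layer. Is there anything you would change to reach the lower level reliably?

I would drop the swelling step, because it can shrink these peaks considerably. Citrate keeps your alkaloids protonated, and they probably stay behind in the bottom, aqueous layer. Shake 2.5 g of dry tea with 20 mL of acetonitrile for 30 minutes, then continue with salts and cleanup.

This advice rests on limited work with spikes, so test wet portions alongside, using the same acetonitrile volume. Judge them by uncorrected peak areas, since internal standards can make a poor extraction look complete. Use water only if that test supports it.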